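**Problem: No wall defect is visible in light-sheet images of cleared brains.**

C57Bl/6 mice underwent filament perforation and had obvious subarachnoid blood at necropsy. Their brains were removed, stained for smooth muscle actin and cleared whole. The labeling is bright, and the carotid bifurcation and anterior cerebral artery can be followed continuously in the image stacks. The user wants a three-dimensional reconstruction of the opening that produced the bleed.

**Likely cause:** The damaged segment may have stayed in the skull. In this strain, filaments usually seem to breach the proximal intracranial internal carotid, probably by running straight on at its sharp bend. Pulling the brain away can leave that segment behind, and better imaging cannot recover it.

**Check:** Inspect the arterial stumps in any saved skull bases. Then, in freshly euthanized pilots, push your filament about 2 mm beyond resistance and leave it there. Ease the brain up and follow the filament from the carotid canal to its exit. Do this for each setup, since evidence is limited and strain or filament size probably shifts the site.

**Fix:** Sever the artery flush with the canal's inner opening under direct vision. Image from that end through the bifurcation and the beginnings of both cerebral branches, because individual animals differ. Accept only a breach with intact vessel on each side, as these landmarks are not histologically validated.

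**If it persists:** When defects are repeatedly absent or meet the cut end, consider decalcifying bone and artery together.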